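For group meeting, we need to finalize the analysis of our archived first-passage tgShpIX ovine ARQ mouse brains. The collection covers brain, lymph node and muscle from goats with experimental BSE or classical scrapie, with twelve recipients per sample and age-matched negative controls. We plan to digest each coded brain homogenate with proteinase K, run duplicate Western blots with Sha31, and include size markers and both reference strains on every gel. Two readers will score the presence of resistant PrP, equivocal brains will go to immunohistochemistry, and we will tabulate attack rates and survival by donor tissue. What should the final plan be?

We are asking whether each goat tissue transmitted disease, so what matters is whether resistant PrP in a mouse brain faithfully records infection. Could it simply be leftover inoculum? A small injected dose is largely cleared and then diluted in the homogenate, making a convincing band months later unlikely. The concern would be greatest in mice dying soon after inoculation, and their survival times will make them obvious.

The agent might also change as it adapts to ovine ARQ PrP, shifting its cleavage site or glycoform balance. That could mislead us with an antibody against the ragged N-terminus, but Sha31 binds within the resistant core retained by both BSE and classical scrapie. We are scoring presence, so a shifted band still counts. An unusually protease-sensitive form could be lost in digestion, although we have little reason to expect that to dominate with these two agents.

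What about the samples themselves? Resistant PrP is stable in frozen storage, and incompletely digested normal PrP should show up in the age-matched negatives and at the wrong size. Those negatives also address spontaneous changes in old transgenic mice. Both references on every gel expose failed transfer or detection, while duplicates, coded reading and immunohistochemistry cover faint bands and stray spillover between lanes.

Some infectivity, particularly from low-titre muscle, could remain below detection in the brain or replicate only in lymphoid tissue. That is a real limit of first passage, and a negative group cannot prove that a tissue is free of infectivity. However, it does not undermine a comparison of attack rates and survival under the same conditions, and further passage would answer a different question at considerable cost.

We will go ahead as proposed, with coded digests, duplicate Sha31 blots, two readers and immunohistochemistry for equivocal brains, then tabulate first-passage attack rates and survival by donor tissue for each agent.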